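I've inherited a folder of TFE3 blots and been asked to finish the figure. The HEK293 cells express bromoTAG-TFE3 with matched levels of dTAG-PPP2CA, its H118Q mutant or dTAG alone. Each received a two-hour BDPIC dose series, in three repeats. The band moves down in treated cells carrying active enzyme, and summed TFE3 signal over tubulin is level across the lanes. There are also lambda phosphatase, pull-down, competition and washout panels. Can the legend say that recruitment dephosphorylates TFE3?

I need to know whether these lanes show a change in phosphorylation or in the amount of protein. The two get confused when a bridge depletes its target, as chloroalkane compounds can do to Halo fusions. The band then fades with dose without moving, and a phospho-blot exaggerates the effect.

Here the bridge is non-covalent BDPIC acting on a bromoTAG fusion, and the summed signal holds steady. Nothing is being depleted. I can read the shift in the normal way, and I have no reason to rebuild the constructs.

1. I'll start from unsaturated scans, subtract background, and draw equal boxes covering all TFE3 forms. Dividing by tubulin gives the abundance values to plot beneath the blot.

2. I'll use the lambda phosphatase lane to locate dephosphorylated TFE3 and fix one boundary between fast and slow forms. The shifted fraction is the fast signal divided by the whole TFE3 signal.

3. I'll plot that fraction against dose for each line, showing every repeat. The shift needs both BDPIC and active PPP2CA, which is the evidence I want for catalysis.

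4. I'll assemble the supporting panels. The pull-down should show compound-dependent association, excess non-degrading tag ligand should block the shift, and washout should restore the slower forms. I'll describe each as it appears.

5. I'll keep the claim within the experiment. Mobility doesn't identify individual sites, and these are introduced proteins, so the effect could be smaller at endogenous levels. Any statement about target genes would need its own measurements.

The legend can say that BDPIC induces dephosphorylation of tagged TFE3 in cells expressing active dTAG-PPP2CA, with total TFE3 unchanged. I'll make the figure from the data already in the folder.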